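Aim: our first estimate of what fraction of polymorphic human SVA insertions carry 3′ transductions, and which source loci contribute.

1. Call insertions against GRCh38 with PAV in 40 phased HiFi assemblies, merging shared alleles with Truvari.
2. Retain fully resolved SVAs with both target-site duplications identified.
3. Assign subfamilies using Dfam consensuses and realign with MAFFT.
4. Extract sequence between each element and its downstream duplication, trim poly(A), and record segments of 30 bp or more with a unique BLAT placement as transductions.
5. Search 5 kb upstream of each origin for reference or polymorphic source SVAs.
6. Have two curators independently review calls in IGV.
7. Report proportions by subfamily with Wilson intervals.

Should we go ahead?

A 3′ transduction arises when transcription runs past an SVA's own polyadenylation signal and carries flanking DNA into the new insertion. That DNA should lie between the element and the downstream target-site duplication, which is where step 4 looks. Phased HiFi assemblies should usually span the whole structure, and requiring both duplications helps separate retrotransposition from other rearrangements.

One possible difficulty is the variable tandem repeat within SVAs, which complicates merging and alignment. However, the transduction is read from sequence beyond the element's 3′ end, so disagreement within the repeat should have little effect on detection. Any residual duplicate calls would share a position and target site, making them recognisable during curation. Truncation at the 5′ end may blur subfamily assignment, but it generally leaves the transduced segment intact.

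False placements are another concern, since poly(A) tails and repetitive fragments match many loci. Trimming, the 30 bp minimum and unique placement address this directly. The aim is a fraction, however, so it matters equally whether these filters reject real events. A source that has produced several insertions may have left the same flank at several reference positions. Its descendants would then fail the uniqueness rule, lowering the rate and hiding that source. Curators who see only accepted calls would never notice.

The other untested assumption is that little of value lies below 30 bp. Mechanism alone does not settle this. Limited experimental evidence suggests that transductions can be as short as about 9 bp, often consisting of the source element's target-site duplication. Such segments cannot be placed genome-wide, so merely lowering the cutoff would not recover them. They can be recognised by comparison with the few plausible parents, although A-rich sequence can match by chance.

The work should proceed only with step 4 rewritten. First, drop the length floor and verify short segments against the bases directly after the tails of parents chosen by subfamily and shared variants, using unrelated flanks to judge chance matches and reporting these calls separately. Second, retain segments with several hits and find the origin by excluding hits that are themselves transduced copies, marked by a trailing poly(A) tail. Anything still unmatched is labelled unresolved.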